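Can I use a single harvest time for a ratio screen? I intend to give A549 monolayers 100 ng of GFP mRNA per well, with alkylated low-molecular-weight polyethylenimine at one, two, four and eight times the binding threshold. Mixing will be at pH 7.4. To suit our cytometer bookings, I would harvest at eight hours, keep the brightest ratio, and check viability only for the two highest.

Best answer: Your series starts where the carrier barely covers its cargo, so it may span particles of very different sizes. Binding can be complete well before clumping stops. Big particles probably reach a cell layer sooner by sinking, and an early reading then rewards fast arrival.

Here, uptake of aggregates could peak around eight hours, while that of dispersed complexes is still climbing at 24. You could crown one of the two lowest ratios, exactly those whose toxicity you intend to skip.

With this kind of polymer, a low ratio can be both brighter and more lethal than a much higher one, because it aggregates despite near-total encapsulation and a zeta potential above +40 mV. Before booking, measure diameter at all four ratios after your real complexation time. Remake any micron-sized preparation at about pH 5.4 with unchanged polymer and RNA, adding buffer-only and polymer-only wells. If size drops and survival improves, aggregation is implicated. Then book roughly 4, 8 and 24 hours, measure viability at every ratio, and choose among the dispersed, well-tolerated ones.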